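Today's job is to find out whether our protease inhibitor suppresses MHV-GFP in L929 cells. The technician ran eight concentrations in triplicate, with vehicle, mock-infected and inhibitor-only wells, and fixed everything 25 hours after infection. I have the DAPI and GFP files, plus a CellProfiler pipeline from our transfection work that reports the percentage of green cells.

I should add a DAPI-only syncytium measurement and report it beside GFP area and cell number. By 25 hours, some fused cells may have died and lost fluorescence without detaching. The transfection pipeline would label their nuclei uninfected, probably depressing the vehicle baseline and understating the inhibitor's effect.

First I will loosen its size filter so nuclear clumps are retained. Then I will add SplitOrMergeObjects to group adjacent nuclei, followed by an area filter. Hand-marked syncytia, bright and dark, should pass, while equally dense mock wells should give almost none. Inhibitor-only wells will expose any drug-induced aggregation.

Mock wells also set the GFP threshold. I will normalise all readouts to imaged area and include cluster area, since merging reduces counts. At each concentration, inhibition for each infection readout is 100 × (vehicle − treated) / (vehicle − mock), from same-plate means.

I do not know how much this will change the curve, so I will measure the GFP-negative share of syncytia at every dose. I will believe the inhibitor works if GFP and syncytia fall together while nuclei are preserved.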